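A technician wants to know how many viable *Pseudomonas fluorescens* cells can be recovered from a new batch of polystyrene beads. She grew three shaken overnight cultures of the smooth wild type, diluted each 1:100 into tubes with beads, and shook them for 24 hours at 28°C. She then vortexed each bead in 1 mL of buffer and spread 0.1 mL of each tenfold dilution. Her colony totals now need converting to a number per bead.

Suppose vortexing releases N colony-forming units (CFU) into a recovery volume V. Their concentration is N/V, and dilution by a factor D lowers it to N/(VD). Spreading a volume v therefore gives an expected colony count of C = Nv/(VD). Rearranging gives N = C × D × V/v.

This describes the intended strain as long as the colonies represent it. That condition can fail for a wrinkly matrix overproducer, such as a *wspF* mutant. Smooth derivatives that escape the cost of the matrix can become a substantial minority within one overnight culture and a day on beads, so the two types need separate counts in both inoculum and harvest.

These cultures, however, are the smooth wild type. They have no costly overproduction for a suppressor mutation to relieve, and the ordinary total answers the technician's question.

She should choose plates with about 30 to 300 colonies. Because V/v is 10, CFU per bead = 10 × C × D. She can calculate this for each culture and report the three values with their mean and spread.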